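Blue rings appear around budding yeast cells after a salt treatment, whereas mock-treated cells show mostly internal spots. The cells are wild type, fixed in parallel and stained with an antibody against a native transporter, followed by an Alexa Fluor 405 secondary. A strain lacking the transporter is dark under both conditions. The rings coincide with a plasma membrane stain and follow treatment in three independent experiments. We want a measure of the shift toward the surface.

An observed ring can come from native protein, background, or protein misdirected by a tag. The last source matters with yeast mTagBFP2 fusions, whose intermittent surface signal requires checking with another fluorescent protein. Here the blue dye arrives after fixation and the protein is untagged, so that source is absent. The dark deletion strain excludes background, leaving native protein.

The ordinary comparison therefore holds. For each experiment, calculate f = ringed cells / scored cells, then subtract f(mock) from f(salt). Report the mean difference and its spread as increased surface localization.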